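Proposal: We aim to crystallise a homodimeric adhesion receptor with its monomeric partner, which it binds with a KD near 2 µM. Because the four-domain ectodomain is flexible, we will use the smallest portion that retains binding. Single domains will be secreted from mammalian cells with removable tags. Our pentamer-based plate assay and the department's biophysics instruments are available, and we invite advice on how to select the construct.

Review: The selection involves judging parts of an assembly after removing them from it. Trimming can alter how a protein associates while leaving its contact surface whole, so an apparent loss of function may belong only to the test used.

Your single domains may no longer dimerise, even when pentamerised. If the plate alone decides, you could conclude that the site spans several domains, and spend months on a needlessly floppy construct.

The proposal should allow for a domain that fails on plates in both orientations but binds about as tightly as the whole ectodomain by surface plasmon resonance (SPR). This does occur, although the evidence is limited to one receptor. Renewed pairing on the chip and detection without washing are both possible reasons.

I recommend committing to SPR on all four domains, regardless of plate results. Immobilise biotinylated fragments and intact ectodomain at molar equivalents of about 150 response units of tag-only reference. Inject freshly gel-filtered partner from 0.2 to 20 µM at about 20 µl/min, and fit the reference-subtracted plateaus. Take a domain with saturable, near-intact binding into crystal trials. Only if all four fail here too should you check folding and oligomeric state and move on to adjacent pairs or forced dimers.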